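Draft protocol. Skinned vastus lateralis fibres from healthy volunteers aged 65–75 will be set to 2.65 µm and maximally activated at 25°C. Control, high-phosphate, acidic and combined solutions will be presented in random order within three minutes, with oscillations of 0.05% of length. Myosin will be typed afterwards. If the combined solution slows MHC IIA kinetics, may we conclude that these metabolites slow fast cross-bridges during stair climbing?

Comments. The test condition differs from the one in the conclusion, presumably to spare the sample. Protective compromises often pass from method to method without anyone asking whether the danger came along too, and they can alter the behaviour being measured.

Your compromise is 25°C. Phosphate with acidosis slows IIA kinetics there but quickens them at 37°C, so the inference would point the wrong way. The protection is also unnecessary. Fast fibres' heat fragility probably depends on attachment and movement, and with oscillations as small as yours, both I and IIA fibres can last three minutes at 37°C with about 5% excluded. Make these changes together.

1. Fix both ends with glutaraldehyde and place fresh T-clips on them.
2. Include 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol.
3. Activate once at 15°C, relax, and restore sarcomere length.
4. Warm over 1–2 minutes, pre-activate in low EGTA, and test at 37°C.
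5. Exclude poor fits and tension losses above 10%, checking that loss is similar across types and solutions.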